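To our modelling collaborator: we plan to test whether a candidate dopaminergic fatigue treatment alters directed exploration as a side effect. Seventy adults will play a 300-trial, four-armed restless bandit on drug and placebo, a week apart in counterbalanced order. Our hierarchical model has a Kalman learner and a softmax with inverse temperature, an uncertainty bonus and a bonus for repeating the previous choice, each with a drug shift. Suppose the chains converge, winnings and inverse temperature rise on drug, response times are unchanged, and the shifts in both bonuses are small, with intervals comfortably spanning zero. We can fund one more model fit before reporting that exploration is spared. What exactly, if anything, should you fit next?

Seventy people with 300 trials per session should give a reasonably informative paired comparison. Higher winnings alongside higher inverse temperature suggest that the drug is active and that choices follow value more closely. Counterbalancing makes practice an unlikely explanation, and unchanged response times give me no reason to spend the fit on a diffusion model.

If inverse temperature multiplies the bonuses, an unchanged bonus could carry more weight in choice on drug. That product can be calculated from existing draws, so it needs no new fit. A mistaken learning rate could distort values, but it would largely preserve which arms count as most uncertain, since those are the ones left longest.

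That dependence on elapsed trials matters, though. A bonus for repeating the last choice is an adequate control when habit lasts one trial, or when the task varies information separately from choice history. In this restless bandit, uncertainty falls when an arm is chosen and builds while it is neglected. A gradually fading habit is almost its mirror image. Any habit reaching beyond the previous trial will therefore tend to be booked as dislike of uncertainty.

The fitted bonus may thus be information seeking minus longer-lasting habit, and dopamine could plausibly move both. The flat repetition bonus is only partial reassurance, because it does not measure how long a choice keeps its pull. I have no evidence that masking occurred, but this omission bears directly on the claim we want to publish. Separation should be possible in principle, since uncertainty largely resets after one sample whereas habit accumulates over repeated choices.

I would fit the same hierarchical model with the previous-choice indicator replaced by an exponentially decaying choice trace, allowing drug shifts in its weight and decay and retaining the other shifts. I would check that the trace and uncertainty shifts are not badly entangled in the posterior, and report exploration as spared only if the interval for the uncertainty shift excludes a meaningful change defined beforehand. I am fairly confident this is the best use of the fit, but only moderately confident that the null will survive it.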